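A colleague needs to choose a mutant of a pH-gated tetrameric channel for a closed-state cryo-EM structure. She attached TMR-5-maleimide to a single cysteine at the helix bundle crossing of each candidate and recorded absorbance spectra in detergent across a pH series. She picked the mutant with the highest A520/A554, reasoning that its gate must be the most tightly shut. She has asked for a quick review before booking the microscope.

Hold the booking, because this ranking could favor an open mutant. The 520 nm band reports face-to-face dye dimers. With almost no linker, dyes in a shut, rigid gate may be unable to align, whereas opening can free them to stack. The evidence for this is narrow and the mechanism unproven, so include wild type under known open and closed conditions, and rank the candidates as follows.

1. Label each protein sparsely (0.05–0.1 dye per subunit) and heavily (0.4–0.6). At labeling fraction p, the share of tetramers with k dyes is C(4,k)p^k(1−p)^(4−k). Labeled channels should carry mostly one dye in the first batch and mostly several in the second.

2. Titrate both batches, recording A520/A554, mean emission wavelength and anisotropy. Use r = (IVV − G·IVH)/(IVV + 2G·IVH) and G = IHV/IHH, where V and H give the excitation and then the emission polarizer orientation. The sparse batch should barely change, which excludes direct pH effects on the dye.

3. Judge proximity by how far the heavy batch's anisotropy falls below the sparse value. This is the deciding measurement. Energy transfer between nearby identical dyes depolarizes emission, so a closed gate gives the larger gap.

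4. Confirm that mean lifetimes agree across batches and conditions. Quenching or transfer to dark dimers could raise anisotropy and imitate opening.

5. Fit anisotropy decays with two exponentials, sharing the slow tumbling time between batches at each pH. Missing initial anisotropy at heavy labeling indicates transfer too fast to resolve.

6. Fit a separate sigmoid to each readout and compare the midpoints with channel activity. Prefer anisotropy if they disagree, but do not derive distances without modeling dimers and mixed labeling.

Make grids from the mutant that passes these controls and retains a gap like that of closed wild type at the intended pH.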